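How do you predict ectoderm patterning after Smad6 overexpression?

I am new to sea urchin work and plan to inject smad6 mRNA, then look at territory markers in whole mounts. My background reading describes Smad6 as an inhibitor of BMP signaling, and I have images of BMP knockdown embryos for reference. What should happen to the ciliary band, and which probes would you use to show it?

The answer depends on how much you inject, because Smad6 also suppresses Nodal responses at high doses. Ectoderm appears to default to a ciliary band-like state, which Nodal represses ventrally and BMP2/4 represses dorsally. Copying your BMP images could therefore miss expansion over the entire ventral side.

In Paracentrotus lividus, less than about 180 µg/ml gives dorsal expansion of onecut/hnf6 with ventral identity intact. More than about 220 µg/ml silences Nodal targets and gives onecut/hnf6 throughout the ectoderm. The interval between is uncertain. These figures rest on qualitative staining in one species, so run your own series from below the first to above the second.

At each concentration, probe for chordin at swimming blastula, for msx as a dorsal marker, and for onecut/hnf6 at gastrula. Chordin matters most because it responds directly to Nodal. Since Nodal induces BMP2/4, msx disappears whichever pathway you block.

Where chordin survives and msx is gone, your BMP images are the right reference. Where both are gone, compare with Nodal morphants or SB431542-treated embryos.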